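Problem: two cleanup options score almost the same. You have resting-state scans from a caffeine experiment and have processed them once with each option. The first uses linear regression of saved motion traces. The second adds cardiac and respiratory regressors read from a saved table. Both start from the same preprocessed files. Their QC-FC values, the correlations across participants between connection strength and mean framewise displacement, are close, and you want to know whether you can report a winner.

Use the outputs you already have and make the ordinary paired comparison.

A close ranking calls for reprocessing when a pipeline has a random stage. ICA-AROMA removes different components from different starting points, and DiCER can magnify the resulting change in cohort QC-FC. In that case, you would repeat everything from the ICA onward about ten times and report the mean and range. Here, every regressor comes from a saved file and the fit is linear regression. Another run would return the same answer.

1. Confirm that both outputs cover the same participants and use the same parcellation and filter.
2. For each option, summarize QC-FC across edges by its signed mean and its median absolute value. You need both because opposite signs cancel in the mean.
3. Subtract the first option's summaries from the second's to obtain the observed differences.
4. Draw participants with replacement, keeping the original sample size. Use that same draw for both options, and recompute QC-FC and the differences. Do this a few thousand times using the existing connectivity matrices.
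5. Take the 2.5th and 97.5th percentiles of each difference as its 95% interval.
6. For each option, compute the rank correlation between QC-FC and inter-regional distance. Also check a measure of preserved signal, such as the contrast between within-network and between-network connectivity.
7. Report the summaries, intervals and checks together, noting that both pipelines are deterministic on these inputs.

If the interval for the difference in median absolute QC-FC excludes zero and the other checks are acceptable, prefer the option with the lower value. If it includes zero, report that this sample does not separate them. Processing the same scans again would not narrow the interval.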